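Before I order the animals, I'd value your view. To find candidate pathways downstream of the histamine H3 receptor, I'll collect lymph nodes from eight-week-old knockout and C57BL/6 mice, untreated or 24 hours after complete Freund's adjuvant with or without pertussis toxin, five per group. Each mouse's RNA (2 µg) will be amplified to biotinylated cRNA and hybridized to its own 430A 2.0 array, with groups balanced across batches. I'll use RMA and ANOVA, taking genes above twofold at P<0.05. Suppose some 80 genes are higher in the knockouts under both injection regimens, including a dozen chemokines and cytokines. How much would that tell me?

The obvious reading is that losing the H3 receptor leaves lymph nodes with a stronger early inflammatory response, and that those chemokines and cytokines are your leads.

What could undo that is chance, since you're testing about 22,000 probe sets. An uncorrected P<0.05 alone could pass roughly 1,100 even if nothing differed. But you're also requiring a twofold change, which noise seldom produces in RMA data from five inbred mice per group, and you're requiring it in the same direction in two separate sets of animals. Even two independent significance tests alone would leave only about 14 probe sets higher in the knockouts both times, and the fold cutoff should remove most of those. Chance also wouldn't favour a dozen related immune mediators. One array per mouse gives you real biological replication, and balancing the batches keeps processing from masquerading as genotype.

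Your untreated groups will then show which differences were already present and which emerge with adjuvant. Some may reflect altered cell recruitment or indirect neural effects, but those are still routes downstream of the receptor, and sorting them out belongs to the follow-up.

So I think the obvious reading holds. You'd have a credible candidate list linking H3 receptor loss to greater chemokine and cytokine expression after adjuvant, with or without pertussis toxin. I'd order the animals and take the strongest hits on to quantitative PCR.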